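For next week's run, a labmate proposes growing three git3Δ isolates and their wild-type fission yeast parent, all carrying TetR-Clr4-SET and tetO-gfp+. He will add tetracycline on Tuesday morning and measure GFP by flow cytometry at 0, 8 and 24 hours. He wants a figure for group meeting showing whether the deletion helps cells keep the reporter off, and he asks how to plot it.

Most people would set each strain's starting off fraction to 100% and compare the declines. That conceals a real difference. Despite lowering Epe1 and increasing silencing at a native boundary, git3Δ weakens this reporter's silencing before tetracycline, and arithmetic cannot make the starting chromatin match.

He should instead overlay GFP histograms taken before the drug goes in, collecting isolates and parent with identical settings and size gating. If the isolates are consistently brighter, those histograms become his figure. He should present a defect in initial silencing and draw no conclusion about inheritance from the declines.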